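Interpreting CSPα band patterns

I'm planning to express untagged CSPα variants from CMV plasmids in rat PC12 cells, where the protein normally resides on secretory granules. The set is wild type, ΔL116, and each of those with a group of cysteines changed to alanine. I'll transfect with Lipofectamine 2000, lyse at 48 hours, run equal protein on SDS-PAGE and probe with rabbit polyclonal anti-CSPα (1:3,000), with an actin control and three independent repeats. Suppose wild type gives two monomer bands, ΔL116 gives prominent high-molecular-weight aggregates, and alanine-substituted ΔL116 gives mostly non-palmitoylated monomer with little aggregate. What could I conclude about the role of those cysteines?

CSPα is heavily palmitoylated on its cysteine string, which anchors it to membranes and slows its migration on SDS-PAGE. Overexpression commonly exceeds the cells' capacity to modify it, so the two wild-type bands represent palmitoylated protein above and non-palmitoylated protein below. The high-molecular-weight material represents SDS-resistant aggregates.

Your antibody will also see the cells' own CSPα, but could that create this pattern? Endogenous protein runs almost entirely as palmitoylated monomer, and every transfection starts with the same background. It may add to the upper band, so a faint band there should not be assigned to the alanine mutant. It cannot account for aggregates appearing specifically with ΔL116, or for a strong lower band replacing them when the cysteines are changed. Even if some endogenous protein is drawn into the aggregates, their formation still depends on the construct.

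You could therefore conclude that those cysteines, as a group, are required for efficient aggregation of ΔL116 in PC12 cells and for its normal palmitoylation. The abundant monomer shows that the substituted protein is expressed, so the aggregates have not simply vanished for lack of protein. Your alanine-substituted wild type will show whether the same residues are needed for palmitoylation without the deletion.

This supports a model in which palmitoylation of the cysteine string promotes aggregation, although the substitutions remove both the thiols and their palmitates and so do not establish which is responsible.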